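A conditional knockout is meant to reveal what a gene does by deleting it on demand. Control mice carry only the inserted DNA that permits deletion. In one Atf4 line, however, that insertion already prevents the protein from being made, so deletion appears to change nothing.

More generally, whatever readies a material for an experiment may move the control toward the expected result. More replicates only measure the shrunken difference more precisely.

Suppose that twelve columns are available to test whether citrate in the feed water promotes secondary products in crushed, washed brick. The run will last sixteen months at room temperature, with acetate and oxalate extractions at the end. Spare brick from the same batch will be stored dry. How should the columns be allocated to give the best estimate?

It is tempting to give citrate to all twelve and let the stored brick supply the baseline. That baseline, however, keeps every effect of its preparation, while the samples may lose them. Like the insertion, crushing may supply the expected result in advance, here as readily extracted material. A real citrate effect could then appear as a very precise zero or loss.

In silicate rock, fresh grains can yield more to both reagents than long-weathered grains, even after repeated rinsing, probably because leaching strips reactive faces and fines. Subtracting them does not measure secondary phases. Brick may behave similarly, and stored brick out-yielding water-leached brick would indicate that it does.

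Assign six columns to citrate and six to citrate-free water, with equal flow and duration. Extract all solids identically, report the stored and final pools side by side under their reagents' names, and estimate the relative citrate effect from the two leached groups.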